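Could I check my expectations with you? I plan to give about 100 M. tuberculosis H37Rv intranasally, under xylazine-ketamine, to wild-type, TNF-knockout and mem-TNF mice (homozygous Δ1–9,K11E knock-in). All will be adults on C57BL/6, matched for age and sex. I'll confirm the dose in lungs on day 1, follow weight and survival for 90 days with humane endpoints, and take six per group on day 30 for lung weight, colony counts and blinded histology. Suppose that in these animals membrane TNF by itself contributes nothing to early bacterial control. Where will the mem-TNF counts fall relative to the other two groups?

I first ask what this comparison relies on: the knock-in must retain membrane TNF while releasing essentially no active soluble TNF. If it leaked, I could see protection even though the membrane form did nothing. That is a fair concern with simple cleavage-site deletions, which can leave alternative sites usable. But Δ1–9,K11E was designed to prevent that shedding, and these mice are homozygous replacements, with no normal allele. Any trace released from dying cells would have to sustain macrophage activation and granuloma organisation for weeks, which seems unlikely. Lymphotoxin remains available, but it does so in the knockouts too and does not rescue them.

Next I consider the timing. Day 30 suits wild-type mice, whose counts are levelling off by then, but TNF knockouts often deteriorate at around four to five weeks. Under your supposition, the mem-TNF mice would too. Losing the sickest animals could understate both groups' burdens, so I would culture lungs from any reaching a humane endpoint early and record the day. That bias is unlikely to erase a gap of orders of magnitude.

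So, if membrane TNF alone contributes nothing, I expect the mem-TNF counts to sit with the TNF knockouts, well above wild type. My rough estimate is a hundredfold or more, with heavier, necrotic lungs and similar early weight loss in both mutant groups. Counts near wild type, or clearly intermediate, would argue against your supposition.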